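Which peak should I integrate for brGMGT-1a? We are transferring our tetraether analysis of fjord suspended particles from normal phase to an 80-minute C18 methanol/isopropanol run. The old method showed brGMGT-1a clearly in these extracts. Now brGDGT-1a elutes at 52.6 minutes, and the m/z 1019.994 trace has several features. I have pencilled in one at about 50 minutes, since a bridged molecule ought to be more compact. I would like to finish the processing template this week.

Have a look at about 53.0 and 53.3 minutes first. The best starting guess for brGMGT-1a is a split peak trailing brGDGT-1a by some 0.4 and 0.7 minutes, possibly on its tail. Compactness sounds persuasive, and isoprenoid GMGTs really do run early on C18, but neither reliably predicts this branched compound.

Your 50-minute feature might be brGDGT-1b, whose ring gives it an identical formula. Collect product-ion spectra for all the features: easy loss of one full alkyl chain indicates an unbridged lipid, and suppression of it supports the bridge. Use roughly 3 ppm extraction, as the target's second carbon-13 isotope peak is only 9 ppm or so under brGDGT-1a.

You already have characterised extracts, so compare their distributions between the two methods before fixing the template. The timings I gave reflect only one gradient, and yours may shift or merge the maxima.

Include both peaks if they pass, without matching them to particular normal-phase isomers. Combine the proton, ammonium and sodium adducts, then scale to your internal standard.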